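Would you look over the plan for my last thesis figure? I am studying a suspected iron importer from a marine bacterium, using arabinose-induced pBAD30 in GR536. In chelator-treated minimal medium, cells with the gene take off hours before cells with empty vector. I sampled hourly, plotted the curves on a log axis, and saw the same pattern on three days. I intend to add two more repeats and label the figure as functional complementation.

Labelling the figure now could credit your gene with a head start that really comes from cells dying in the control. GR536 contains a ϕ80 prophage, and empty pBAD30 promotes early lysis. Putting even a non-transporter gene into the cloning site can reduce it. Further repeats would preserve that bias, so spend the time as follows.

1. Begin with the most informative change, which is adding controls. Run your two strains alongside GR536 without plasmid, an unrelated-insert construct and, if possible, an inactive version of your importer. Leave out the plasmid's antibiotic for the plasmid-free strain. Should empty vector alone lag, the rescue is probably an artefact.

2. Switch to readings roughly six minutes apart and a linear axis. Look closely below OD600 0.25, where your apparent lag may resolve into growth, collapse and recovery.

3. Grow the same panel with plentiful iron. Continued lysis would be hard to blame on iron shortage.

4. Sample around the stall, centrifuge, and spot a tenfold series of each supernatant on soft agar seeded with sensitive E. coli. Calculate PFU/mL as plaques × fold dilution / mL spotted. Expect empty vector to raise titres by roughly three to four orders of magnitude. Lack of plaques on a matched ΔfhuA strain supports ϕ80, which genome sequencing can confirm. Plate for viable cells as well, because titre alone doesn't measure harm.

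5. Remove the host's FRT-flanked resistance cassettes using FLP recombinase, and make the inactive importer your reference. Since ϕ80 is still present, verify that this reference follows the plasmid-free curve without dipping.

6. Use the complementation label only if the working gene outgrows these controls specifically when iron is scarce. Calling it an importer also requires uptake data.

The mechanism is unknown and the evidence covers just this host–vector pair. Your gene may well work, and this design lets you find out.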